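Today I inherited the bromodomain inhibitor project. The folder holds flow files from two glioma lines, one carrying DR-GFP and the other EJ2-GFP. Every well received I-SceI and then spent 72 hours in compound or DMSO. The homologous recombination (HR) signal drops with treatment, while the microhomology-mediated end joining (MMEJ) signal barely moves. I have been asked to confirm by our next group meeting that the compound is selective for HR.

Selectivity rests on that flat EJ2 reading, and I cannot tell where its green cells came from. If the compound lights up the cassette without I-SceI, repair could fall while the total stays level. Repeating the same plate would only reproduce the error, and normalizing for transfection would leave it in place.

My first job is therefore four conditions in each line: DMSO and compound, with and without nuclease, at the original dose for 72 hours. I will open the no-nuclease files first. This artifact has little documentation and many inhibitors may lack it, so I need to measure it. If the baselines match, the existing comparison stands. If the drug adds an appreciable fraction of the I-SceI signal, I will label the result confounded. Subtracting each baseline gives only a rough guide, since I cannot assume additivity.

In that event, I will remeasure this way:

1. I will linearize non-replicating HR, MMEJ and non-homologous end joining (NHEJ) reporters in vitro, choosing distinct colors. For MMEJ, I want 6-base microhomologies recessed 10 bases from the break, to favor polymerase theta dependence.

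2. I will pretreat parental cells for about two hours and transfect with a marker in a fourth color. Each treatment also gets parallel wells with intact reporters, to correct for expression changes.

3. At 24 hours, I will run flow and confirm that the cell cycle is unchanged.

4. I will compute F = (reporter-positive count × mean intensity)/(marker-positive count × mean intensity), then compare percent repair, 100 × F(cut)/F(intact), between treatments.

5. I will check that blocking polymerase theta removes most MMEJ signal, and that blocking DNA-PKcs nearly eliminates NHEJ while raising the other two severalfold. Neither control tells me about my compound's background.

Plasmids lack native chromatin and replication, and the exposure is shorter, so I would present any drop as support for chromosomal inhibition, short of proof.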